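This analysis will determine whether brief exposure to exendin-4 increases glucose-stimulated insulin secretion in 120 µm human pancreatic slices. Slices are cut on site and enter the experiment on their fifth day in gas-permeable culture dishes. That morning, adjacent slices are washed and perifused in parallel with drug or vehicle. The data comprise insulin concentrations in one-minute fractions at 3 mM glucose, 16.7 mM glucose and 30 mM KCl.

A control measured just after cutting, or probably just after shipping, would understate the glucose response and call for a day's recovery. These slices have spent several days in oxygenated culture without transport, so that concern does not apply, and perifusion will proceed as scheduled.

We will divide each fraction's insulin by its chamber's mean basal value and calculate the area under the high-glucose portion of the curve. Drug and vehicle will be compared within each donor, with routine checks of basal stability, absolute secretion and the KCl response.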